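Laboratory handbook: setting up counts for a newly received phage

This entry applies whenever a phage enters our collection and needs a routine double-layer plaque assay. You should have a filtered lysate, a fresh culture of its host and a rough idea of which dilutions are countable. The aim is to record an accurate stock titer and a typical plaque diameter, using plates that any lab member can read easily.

1. **Begin with 0.3% bacteriological agar on a 1.5% agar base.** Use 3 g per liter of broth for the top layer. The familiar 0.5–0.75% recipes can produce pinpoint plaques and reveal as little as a quarter or so of the recoverable titer.

2. **Do not swap in agarose for its purity.** Weight for weight in a soft layer, it can cost you half the diameter or more, plus part of the count. Its stronger gel probably slows phage spread, although that explanation is inferred. For genomes over 200 kb, do add roughly 0.15% agarose to the next step, as it has helped with jumbo phages.

3. **Run 0.2%, 0.3% and 0.5% agar side by side.** Our default rests on limited evidence and may not suit every phage. Pour duplicates from a shared dilution series, and perform three independent runs to distinguish real differences from scatter.

4. **Match host density, incubation and overlay volume.** Each can alter plaques by itself. Use 10 mL per overlay, because thinner layers may respond differently.

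5. **Allow 30 minutes on a level bench at about 20 °C.** Give 0.2% extra time, since it gels slowly. Keep lids uppermost during incubation if a layer could slip.

6. **Record size and number.** Include a ruler in each photograph for scale, and measure only isolated plaques, whose edges are clear. Titer equals the plaque count divided by the product of milliliters plated and dilution, such as 10⁻⁶.

7. **Locate the plateau in log titer.** Once weakening the gel no longer raises the count, you have the best recovery these conditions offer. This does not prove that every infectious particle formed a plaque.

8. **Select the softest workable layer on that plateau.** It must set consistently and keep plaques distinct. Use 0.3% for everyday work if it qualifies. When size matters most, consider 0.2% and plate fewer phage to prevent merging.

9. **Record the recipe and stick to it.** Neither titers nor diameters can be compared directly across different overlays.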